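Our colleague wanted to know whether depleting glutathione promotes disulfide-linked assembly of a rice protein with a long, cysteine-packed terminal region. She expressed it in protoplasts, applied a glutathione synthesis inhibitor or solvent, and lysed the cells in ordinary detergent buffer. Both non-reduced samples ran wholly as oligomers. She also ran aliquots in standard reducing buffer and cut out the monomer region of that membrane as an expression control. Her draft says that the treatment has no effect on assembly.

The blot cannot support that sentence. A subunit attached by one bond and a subunit attached by many both count as oligomer, so her samples could differ considerably and still look alike. The expression control is also doubtful. With so many cysteines, standard buffer may reduce only partly, and she may have cut away surviving oligomers. She should deliberately compare partly reduced samples, in which the least crosslinked subunits should be released first.

1. Make new lysates without reductant, adding 100 mM N-ethylmaleimide at lysis to block free thiols. Some of the original oligomer may have formed in the tube. If the non-reduced lanes now contain a measurable mixture, they will suffice.
2. Otherwise, split each lysate into SDS sample buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol. This is the change that matters most. The exact series is untested, so she must locate the useful range for her construct and extraction method.
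3. Give all aliquots the same protein concentration, time in buffer and heating, such as ten minutes at 98°C.
4. Load solvent and inhibitor samples together at each dose. Five pairs, a ladder and an untransfected control occupy twelve lanes. Put that control, without reductant, between the non-reduced pair and the others, because reductant diffuses. On this first gel, intermediate doses deserve space ahead of replicates.
5. Transfer everything, wells included, and score each lane as oligomer/(monomer + dimer + oligomer).
6. Confirm that oligomer gives way to monomer as the dose rises and that any treatment difference holds its direction. Disregard pairs in which both samples are all oligomer or all monomer.
7. Fix a dose at which the solvent sample clearly shows both forms, and repeat with independent protoplast preparations.

The strongest dose can report expression only if the oligomers collapse. Her revised claim should concern resistance to reductant, an indirect sign of crosslinking, since these fractions do not describe living cells.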